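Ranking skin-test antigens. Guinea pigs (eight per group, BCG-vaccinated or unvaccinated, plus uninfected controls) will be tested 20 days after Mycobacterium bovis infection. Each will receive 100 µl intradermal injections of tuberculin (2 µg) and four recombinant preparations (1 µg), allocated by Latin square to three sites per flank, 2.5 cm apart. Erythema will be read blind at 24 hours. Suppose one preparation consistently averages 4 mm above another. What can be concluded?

The skin itself is the first thing I would consider, since thickness and reactivity vary along the flank. Your Latin square spreads each preparation across positions, however, so site effects should largely cancel. They are probably a millimetre or two at most, and would need to track one preparation to explain 4 mm. The 2.5 cm spacing should also keep ordinary reactions separate.

The injections deliver more than antigen. Needle trauma and buffer can redden skin, and recombinant proteins can carry endotoxin that causes erythema at 24 hours. Equal volumes make trauma comparable, while an irritant strong enough to add 4 mm should also show in your uninfected controls. If those sites are essentially blank, that explanation is unlikely.

With quiet controls, you can conclude that the preparation elicits a stronger delayed-type skin response than the other at 1 µg and 24 hours in these infected animals. Make the comparison within animals and report vaccinated and unvaccinated groups separately, using tuberculin as the positive reference. The ranking applies to equal masses of these preparations. Claiming that one distinguishes infection from vaccination would also require vaccinated, uninfected animals to be negative.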